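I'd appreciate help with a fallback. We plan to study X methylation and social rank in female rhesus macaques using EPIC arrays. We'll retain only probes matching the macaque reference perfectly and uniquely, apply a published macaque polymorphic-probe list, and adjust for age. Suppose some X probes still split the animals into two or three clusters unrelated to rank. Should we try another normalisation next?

Poor matching of human probes is the obvious objection, but your alignment rule addresses it. The less visible assumption is that someone else's inventory extends to the region you care about. Where an inventory has no records, nothing gets rejected, however many faults exist.

Discrete clusters suggest genotype. If your list omits the X, you could spend weeks renormalising, believing that variants had already been excluded.

For macaques this is only a suspicion. In humans, polymorphic lists cover X and Y unevenly, seemingly according to reference version: Chen 2013 flags neither, though its cross-reactive companion flags both. Recent 450K annotations remove some 150–180 X probes at frequencies above 1%. Neither that figure nor your list's overall rate predicts your X losses.

Count your list's entries by macaque chromosome first. If X has none, refilter with a recent macaque variant set that demonstrably includes it. Inspect the fluorescence intensities of any probes that still cluster for signs of uncatalogued variants.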